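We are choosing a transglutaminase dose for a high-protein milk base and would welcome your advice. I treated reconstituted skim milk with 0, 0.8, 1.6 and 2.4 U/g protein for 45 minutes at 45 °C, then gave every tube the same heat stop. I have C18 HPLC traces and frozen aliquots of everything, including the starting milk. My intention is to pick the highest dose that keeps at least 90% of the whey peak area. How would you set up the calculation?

Apply your 90% limit to monomers measured on a gel, because peak area could pass a dose that should fail. Cross-linked protein probably emerges from the column in the whey region. As a matter of arithmetic, if the converted casein is twice the mass of the whey protein, a twentieth of it would cover your whole 10% allowance, assuming equal detector response. The true overlap is unknown.

1. Thaw all the aliquots and run replicate lanes on non-reducing 4–20% SDS-PAGE. Include a dilution series of whey standards to calibrate band intensity.

2. For α-lactalbumin and β-lactoglobulin separately, calculate retention as the monomer amount at each dose divided by that in the heated zero-dose tube. Compare that tube with the starting milk to see what heating alone did.

3. Calculate the same ratios from HPLC. Treat values clearly above one as interference, and do not count values around one as a pass.

4. Choose the highest dose whose gel retention stays above 0.90 after allowing for uncertainty. If the scatter is too wide, add replicates before deciding.

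Your traces remain useful for showing how much casein each dose converted.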